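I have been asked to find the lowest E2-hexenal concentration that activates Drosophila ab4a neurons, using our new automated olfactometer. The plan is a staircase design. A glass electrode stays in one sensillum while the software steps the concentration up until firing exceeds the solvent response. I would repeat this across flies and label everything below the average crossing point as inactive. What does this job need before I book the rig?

The staircase will give me the electrode's detection limit, and calling everything below it inactive could set the threshold too high. With these neurons and this odor, calcium imaging of the axon terminals can reveal responses that even averaged recordings miss, probably because dozens of axons are pooled. That evidence covers only one dilution, with different genotypes for each method, so I should use one genotype throughout.

I need a specific driver expressing GCaMP6f, head surgery and the two-photon microscope. I will image a plane through both glomeruli at 11 Hz with 925 nm excitation. Concentrations will ascend, with solvent interleaved, and each stimulus gets three 500 ms pulses, 45 s apart. Then I average ΔF/F over all pixels of both glomeruli and all three pulses. A response must exceed solvent and grow with concentration.

Terminal calcium does not always follow firing, so I will keep the spike dose-response curves for any later treatment comparisons. I will report electrode nulls as "not detected", with confidence intervals, and book the microscope as well as the rig.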